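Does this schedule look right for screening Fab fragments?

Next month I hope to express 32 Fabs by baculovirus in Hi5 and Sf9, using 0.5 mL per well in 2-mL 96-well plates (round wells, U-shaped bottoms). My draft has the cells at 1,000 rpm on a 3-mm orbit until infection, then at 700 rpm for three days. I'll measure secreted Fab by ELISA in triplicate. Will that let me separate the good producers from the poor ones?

Replace both speeds with 1,200 rpm. Both lines grow and express at that speed in your volume, so you don't need to ease off to protect them.

The drop after infection is the worst part of the draft. Sf9 get bigger once infected, and sinking speed scales with diameter squared if density stays the same. You would be reducing agitation just as they become harder to keep up. Both they and Hi5 can settle under 1,200 rpm, which is the likely reason slower plates risk sluggish Hi5 and unrepeatable Sf9 data. Your ELISA can't distinguish a struggling culture from a poorly secreted Fab.

Nobody can tell you how much would settle at exactly 700. To find out, you'd make one Hi5 master mix and one of infected Sf9, and run a few wells of each at 700 and 1,200 for 48-72 hours. An upper-liquid count taken right at shutoff that falls short of the resuspended count shows settling. Worse growth, viability or Fab yield would also rule out 700.

For a new screen, save yourself that work and program a constant 1,200 rpm.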